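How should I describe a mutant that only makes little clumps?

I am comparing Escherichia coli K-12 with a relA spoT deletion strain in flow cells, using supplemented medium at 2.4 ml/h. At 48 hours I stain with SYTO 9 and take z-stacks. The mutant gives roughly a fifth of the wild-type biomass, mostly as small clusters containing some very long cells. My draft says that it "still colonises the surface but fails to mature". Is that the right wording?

For now, write "residual aggregates whose attachment was untested". Your flow may be too gentle to remove settled cells, and SYTO 9 also stains dead ones. If half the mutant's signal were loose, your fivefold defect would really be tenfold.

Repeat the experiment with a final flush. In spare wild-type channels, increase the flow gradually and pick a rate and time that remove drifting cells and let biomass plateau without ripping structures. Apply that to all channels with complete medium at growth temperature, recording ml/h and duration. Inspect the same fields by transmitted light before and after. Then return to 2.4 ml/h, stain with SYTO 9 plus propidium iodide, and quantify retained biomass and membrane damage. Those long cells suggest inhibited division.

Also confirm an intact wild type, planktonic growth of the mutant in your medium, and flush-resistant biofilm after complementation.

Viable clusters that stay justify "reduced biofilm formation". Those that go are "loosely associated cells", although fragile biofilm can go too. Support for this is qualitative, so let your own fields decide.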